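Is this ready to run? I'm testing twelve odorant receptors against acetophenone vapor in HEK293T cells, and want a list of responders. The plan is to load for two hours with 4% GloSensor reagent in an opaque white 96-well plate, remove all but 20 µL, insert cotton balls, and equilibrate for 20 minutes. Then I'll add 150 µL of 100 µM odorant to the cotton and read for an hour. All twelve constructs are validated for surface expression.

Most people would ask whether the receptors reach the membrane, but your validated constructs cover that.

What catches my eye is a step that favors transport at the expense of the cells' surroundings. Arguments about shorter distances and less dilution quietly treat the responding system as a constant. Living cells and enzyme reporters needn't be constant when you take away most of what bathes them.

Your cells would spend eighty minutes under a film averaging about 0.6 mm deep. They may dry, become osmotically stressed or run low on substrate. Nobody has untangled those possibilities, but the net effect is a smaller response. Your strongest receptors might still show up, while weaker ones would be wrongly left off the list.

Make one change before running it: leave 50 µL per well. At 20 µL you should expect to give up about two thirds of the peak, even though the vapor has less liquid to cross. Pipette that volume carefully for every receptor and control, because a mismatch can look like a difference between receptors. Keep the cotton above the higher liquid surface, and put forskolin on it in a few control wells. Those should stay flat if the cotton is clear of your 50 µL.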